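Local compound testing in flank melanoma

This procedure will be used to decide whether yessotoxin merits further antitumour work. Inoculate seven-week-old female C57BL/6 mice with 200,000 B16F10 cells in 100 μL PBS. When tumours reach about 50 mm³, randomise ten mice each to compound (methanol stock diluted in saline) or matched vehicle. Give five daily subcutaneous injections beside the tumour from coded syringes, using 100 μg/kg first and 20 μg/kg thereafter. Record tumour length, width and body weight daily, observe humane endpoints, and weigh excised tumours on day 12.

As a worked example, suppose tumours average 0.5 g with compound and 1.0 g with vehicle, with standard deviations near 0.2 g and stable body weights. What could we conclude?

Your example gives a difference of 0.5 g with a standard error of about 0.09 g, so the 95% confidence interval is roughly 0.3 to 0.7 g. If the decision later proved wrong, chance would be an unlikely culprit, and we would need something that differed systematically between the groups.

Repeated needling, injected fluid and methanol can all affect a tumour's surroundings. However, both randomised groups receive the same solvent and injections from coded syringes, so those effects are already in the comparison. Only a strong interaction between solvent and compound could distort it, and there is little reason to expect a twofold effect from dilute methanol.

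Working back from the balance, the next possibility is that the weights reflect blood, fluid or necrotic material, all common in B16F10 tumours. Yet those differences would have to account for half the control mass, and any swelling caused by the compound would tend to hide a benefit. Your daily calliper curves should show whether the groups separated progressively, as slower growth would predict.

The step your controls see least well is delivery beside the tumour. Yessotoxin could injure nearby skin, stroma and vessels as well as melanoma cells, while vehicle sites and body weights remained normal. A contribution of this kind is plausible, and it is the likeliest reason that a good result here would disappoint later. It would change the mechanism and therapeutic promise, but the local growth inhibition would still be real, and that is what this first screen asks about.

You could conclude that this peritumoral regimen roughly halves day-12 tumour mass without weight loss, and that yessotoxin merits further work. You would not yet have shown tumour selectivity, systemic efficacy, longer survival or organ safety. I would next examine the tumours, injection sites and hearts histologically, since cardiac muscle is a recognised target of yessotoxin, and then confirm the effect in a second tumour model.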